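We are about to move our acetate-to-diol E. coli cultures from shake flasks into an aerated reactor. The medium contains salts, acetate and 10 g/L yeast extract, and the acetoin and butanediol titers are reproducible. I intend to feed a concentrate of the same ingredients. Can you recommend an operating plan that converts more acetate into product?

The 10 g/L yeast extract stands out, because it could explain almost your entire titer. Feeding more may raise output without improving acetate conversion. Leaving acetate out will diagnose this, but the remedy is to reformulate before scaling.

Make the batch from buffered mineral salts, trace metals, vitamins, 5 g/L acetate and 1.15 g/L monosodium aspartate monohydrate. Keep the vitamins, as an omission that barely matters in flasks can cost half the reactor yield. Favor a strain without ldhA and adhE, even though you aerate. Aspartate dependence differs among hosts, so first try several doses, including zero, in flasks.

Passage the preculture twice in this medium, harvest during exponential growth, wash, and inoculate to OD600 0.5. Maintain 30°C and about pH 7. As acetate runs low, restore it to 4 g/L with acetate alone. Avoid substrate-limited continuous operation.

Run a matching acetate-free culture, deduct its acetoin plus butanediol from yours, and divide by all the acetate consumed, counting the pulses. Plan on roughly 0.07–0.09 g/g.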